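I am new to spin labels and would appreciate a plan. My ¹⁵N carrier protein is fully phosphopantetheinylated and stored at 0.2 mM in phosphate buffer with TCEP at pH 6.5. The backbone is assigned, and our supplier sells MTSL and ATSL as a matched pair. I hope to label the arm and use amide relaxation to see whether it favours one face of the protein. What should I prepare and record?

Order MTSL and ascorbic acid. Your most important choice is the diamagnetic reference, which should be the MTSL sample itself after reduction. On a flexible arm, the supplier's pair may be poorly matched: ATSL can limit motion and produce two slowly interconverting forms, probably docked on the surface. Your most useful peaks then appear twice, even though the mass is right, and neither is a valid baseline.

Start by recording a holo HSQC. Remove the TCEP, which would strip the label, and react with ten equivalents of MTSL at 20 °C for 16 hours. Clean up by size exclusion and verify the mass. Acquire every paramagnetic measurement now, trying amide proton R₂ delays of 0, 8, 16 and 24 ms.

Next, add five equivalents of ascorbic acid to that tube from a 200 mM stock. After two hours at 25 °C, check the pH and make sure the missing peaks have reappeared and stabilised. Repeat the measurements to obtain Γ₂ = R₂(paramagnetic) − R₂(reduced).

Finally, confirm against holo that the reference peaks remain single. The concern rests on one protein, so if yours cannot tolerate ascorbate, ATSL is acceptable provided it passes that comparison.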